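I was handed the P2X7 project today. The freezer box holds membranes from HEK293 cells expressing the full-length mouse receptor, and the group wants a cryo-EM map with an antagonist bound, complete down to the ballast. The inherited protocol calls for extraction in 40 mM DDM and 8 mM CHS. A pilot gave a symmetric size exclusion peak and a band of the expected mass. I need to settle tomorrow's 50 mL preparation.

The receptor is the mouse ortholog, and that decides the detergent. I would worry about cholesteryl hemisuccinate (CHS) with human P2X7, where 8 mM can leave the cytoplasmic domains weak or absent beneath well-resolved extracellular and transmembrane regions. For that protein I would extract with about 17 mM. Mouse P2X7 does not need the increase, and expressing it in a human cell line does not change which protein it is.

I will therefore follow the protocol as written. For 50 mL, I need 1.02 g DDM and 243 mg CHS Tris salt to give 40 mM and 8 mM. I will mix for 90 minutes and spin at 186,000 × g for an hour, keeping everything at 4 °C. The affinity buffer gets 1 mM DDM and 0.2 mM CHS, and the sizing buffer gets 0.5 mM DDM. Then I will add the antagonist, freeze grids and classify the first dataset as I normally would.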